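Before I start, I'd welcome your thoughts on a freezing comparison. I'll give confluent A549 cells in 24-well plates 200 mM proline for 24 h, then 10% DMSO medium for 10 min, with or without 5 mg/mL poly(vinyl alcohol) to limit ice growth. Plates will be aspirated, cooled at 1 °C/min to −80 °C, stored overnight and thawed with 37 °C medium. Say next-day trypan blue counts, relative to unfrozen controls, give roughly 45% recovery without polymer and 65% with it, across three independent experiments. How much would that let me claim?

Let's follow what differs between the wells. Both arms get proline and DMSO, so we're measuring what the polymer adds to that combination. We might worry that aspiration removes it, but a film of medium stays over the cells at about the original polymer concentration, and that film is what freezes. As long as we aspirate consistently, the comparison holds.

Next, could freezing differences fake the gain? Small volumes supercool and nucleate unpredictably, and edge wells cool differently from central ones. To create twenty percentage points in three independent experiments, though, those effects would have to favour one arm repeatedly. With both arms interspersed on each plate, that's unlikely.

Then we have the count. Trypan blue can flatter cells immediately after thawing, but waiting a day lets much of the delayed death and detachment happen, and counting live cells against unfrozen controls captures those losses. Overnight growth affects the absolute percentages, but a shared control cancels out of the ratio between arms. For growth alone to explain 65 versus 45, we'd need about half an extra doubling in a day, which is implausible from a brief polymer exposure.

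So, if the gain is consistent across experiments, we can claim that 5 mg/mL poly(vinyl alcohol) improves next-day recovery of proline-pretreated A549 monolayers frozen with 10% DMSO by about 20 percentage points, or 1.4-fold, after overnight storage at −80 °C. That fits inhibition of ice recrystallisation, although we haven't measured the ice. Claiming synergy with proline would need proline-free arms, and long-term storage or preserved function would need their own tests.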